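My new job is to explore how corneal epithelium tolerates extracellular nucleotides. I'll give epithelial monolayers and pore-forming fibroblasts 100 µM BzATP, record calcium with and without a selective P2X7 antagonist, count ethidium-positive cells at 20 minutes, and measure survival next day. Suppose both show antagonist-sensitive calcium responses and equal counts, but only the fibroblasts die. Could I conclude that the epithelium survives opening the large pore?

The first thing people will ask is whether the epithelial receptor was activated at all, and the calcium response would settle that.

What bothers me is inferring a complete event from its least demanding sign. A process can get far enough to trip a detector and still fall short of its full effect. Microbiologists meet this when Pseudomonas colonies clear milk normally and get counted as cooperators, though they fail to supply a second enzyme needed to feed on it.

For me, ethidium is the visible clearing and passage of larger cations is the untested contribution. If I overcredit the cells, I could spend months seeking a defence against a pore that never opened.

So I couldn't conclude that. Equal ethidium counts can coexist with exclusion of the larger TO-PRO-3, at least in one corneal line, and can conceal later entry too. I'll film each dye in both cell types under vehicle, BzATP, and BzATP with antagonist, every few seconds for at least 20 minutes at 37°C, and compare onsets. If the fibroblasts admit both and the attached epithelial cells admit only ethidium, I'll report ethidium permeability without detectable large-pore formation under these conditions.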